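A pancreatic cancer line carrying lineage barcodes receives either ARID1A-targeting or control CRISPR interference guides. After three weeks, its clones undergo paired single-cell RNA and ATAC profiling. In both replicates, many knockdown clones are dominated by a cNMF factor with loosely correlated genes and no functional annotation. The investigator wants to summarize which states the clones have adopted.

Establish whether the high-usage cells resemble one another before naming or discarding this factor. Cells derepressing different genes can load on one component without sharing a state. Calculate their pairwise similarity and the correlation between clone usage and clone dispersion, then compare both with factors fitted to independently permuted genes. Unusually low similarity and strong dispersion tracking indicate a variability axis, provided they persist within depth-matched knockdowns and gain support from ATAC entropy. The axis may recur with other genes. It does not appear in every line, so test each separately.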